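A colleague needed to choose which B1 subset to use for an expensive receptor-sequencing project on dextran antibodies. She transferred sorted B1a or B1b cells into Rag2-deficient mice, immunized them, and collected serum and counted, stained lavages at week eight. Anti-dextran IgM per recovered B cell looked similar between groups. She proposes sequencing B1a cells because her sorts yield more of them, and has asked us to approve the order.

Titers like these come from whatever cells populate a host weeks after injection. B1a recipients can acquire many B1b cells, and a total B cell denominator conceals that, so she might sequence the weaker responder. Findings vary among laboratories, so she should check her files before ordering. For each mouse, she should gate B1 cells without CD5, split them by CD5, and multiply each live-cell fraction by the live lavage count. She should then plot anti-dextran IgM against each number. If it tracks B1b within both groups, better than it tracks total B1, CD5-negative cells are the stronger candidate.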